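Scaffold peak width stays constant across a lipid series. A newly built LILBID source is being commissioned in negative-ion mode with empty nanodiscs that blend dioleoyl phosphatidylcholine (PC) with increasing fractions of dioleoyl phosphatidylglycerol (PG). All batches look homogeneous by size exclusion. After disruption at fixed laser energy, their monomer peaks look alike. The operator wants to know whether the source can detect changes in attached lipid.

A flat response is expected, so do not retune on this evidence. Anionic, hydrogen-bonding headgroups leave no extra lipid on the scaffold, and dioleoyl PC and PG are retained about equally. Test the source with pure dioleoyl PG against dimyristoyl PG at the same energy. For each, subtract the bare scaffold's full width at half maximum from the monomer's, in daltons, and divide by lipid mass. Expect roughly half with dimyristoyl PG, and less still with smaller scaffolds. Shortening PC chains barely helps. Run replicates, since transfer between instruments is unverified.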